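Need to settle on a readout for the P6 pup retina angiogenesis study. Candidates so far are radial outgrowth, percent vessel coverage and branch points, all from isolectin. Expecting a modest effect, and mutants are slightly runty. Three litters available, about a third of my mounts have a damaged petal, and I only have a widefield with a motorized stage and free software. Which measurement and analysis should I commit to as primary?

Commit to radial outgrowth, expressed as a fraction of retinal radius. It tolerates widefield haze and damaged petals, and partly corrects for smaller eyes.

Stitch at 5x or 10x with 10% overlap. Blinded, in Fiji, measure from the optic nerve head to the vascular front and retinal edge along three lines per intact petal. Require three intact petals per retina, rims included, and average to one value per pup.

Fit genotype plus litter in R, reporting the difference with its confidence interval, since three litters may miss a modest effect. Weigh every pup and repeat with weight as a covariate, because runting alone delays outgrowth.

Keep coverage and branch points secondary, using AngioTool on matched fields behind the front, at comparable distances from the nerve head. Avoid dividing by each mount's whole area, since losing avascular rim in dissection inflates coverage. Promote coverage beforehand only if you expect a denser or sparser plexus with normal extension.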